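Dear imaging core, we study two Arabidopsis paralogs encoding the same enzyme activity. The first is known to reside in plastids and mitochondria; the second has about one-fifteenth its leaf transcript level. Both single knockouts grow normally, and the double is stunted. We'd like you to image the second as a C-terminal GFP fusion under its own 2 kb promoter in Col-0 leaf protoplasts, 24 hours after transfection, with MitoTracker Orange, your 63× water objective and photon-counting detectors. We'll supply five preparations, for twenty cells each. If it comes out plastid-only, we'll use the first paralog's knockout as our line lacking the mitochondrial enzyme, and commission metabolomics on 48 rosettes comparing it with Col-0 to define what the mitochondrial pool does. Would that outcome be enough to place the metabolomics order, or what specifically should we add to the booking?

Let me start with what your construct would make. The native promoter limits overexpression artefacts, and a C-terminal tag leaves the targeting sequence free, so both are sensible. Our objective and detectors should separate plastids from MitoTracker-labelled mitochondria, and a hundred cells is plenty to establish the main destination.

A minor destination is harder to exclude. This paralog is weakly expressed, and a small share entering mitochondria could sit below background beside bright chloroplasts. Imaging more cells wouldn't remove that limit, and a little enzyme can carry substantial flux. We would also be looking at Col-0 protoplasts, whereas your claim concerns knockout rosettes, where the second paralog might be upregulated. Your genetics can't settle this, because normal singles and a stunted double fit either shared plastid function or backup in both organelles. Residual mitochondrial enzyme is therefore a risk, though not something I'd predict.

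Now suppose the second paralog really is plastid-only. The first normally goes to both organelles, so knocking it out also removes its plastid contribution. It supplies about fifteen-sixteenths of the combined leaf transcript, and although transcript isn't activity, the plastid loss could be large. Normal growth doesn't show that plastid metabolism is unchanged. Any difference from Col-0 across your 48 rosettes could then come from either compartment, and no image of the second paralog can tell you which.

So I'm confident that a plastid-only result wouldn't be enough. Keep the booking as it is, but hold the metabolomics order. Complement the first knockout with a plastid-only version of the first paralog, at roughly wild-type plastid activity, and make that your line to compare with Col-0. Before ordering, assay the enzyme in purified mitochondria from that line, using Col-0 and the double mutant as references and a plastid marker to account for contamination.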